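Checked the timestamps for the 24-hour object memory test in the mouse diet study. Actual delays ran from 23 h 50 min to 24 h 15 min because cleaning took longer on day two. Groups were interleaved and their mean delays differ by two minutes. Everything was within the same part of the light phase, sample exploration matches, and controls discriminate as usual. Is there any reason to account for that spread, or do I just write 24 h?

Just write 24 h. The whole spread is 25 minutes, under 2% of the delay, and you wouldn't expect a measurable change in memory over that interval a day after sampling. With interleaved groups and means only two minutes apart, there is no reason to add a covariate or exclude any mice.

If you'd like to be exact in the methods, you could say, "Memory was tested 24 h after the sample phase (range 23 h 50 min to 24 h 15 min), with testing order interleaved across diet groups." Keep the timestamps with the raw data and run the analysis as planned.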